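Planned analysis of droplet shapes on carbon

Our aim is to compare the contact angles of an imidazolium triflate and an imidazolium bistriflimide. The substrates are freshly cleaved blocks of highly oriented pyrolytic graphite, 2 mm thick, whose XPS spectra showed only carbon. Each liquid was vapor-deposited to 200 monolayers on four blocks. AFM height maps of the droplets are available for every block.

Droplets can end up on a different material when an ionic liquid displaces a thin evaporated carbon coating from its support. Such samples need their coating rechecked after dosing. These blocks are graphite throughout, with no coating to lift or foreign support to uncover, so we will attribute the angles to graphite as usual.

We will fit spherical caps to isolated droplets, calculate θ = 2 arctan(H/a) from height H and base radius a, and average within each block. The liquids will be compared at 200 monolayers, with blocks as replicates.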